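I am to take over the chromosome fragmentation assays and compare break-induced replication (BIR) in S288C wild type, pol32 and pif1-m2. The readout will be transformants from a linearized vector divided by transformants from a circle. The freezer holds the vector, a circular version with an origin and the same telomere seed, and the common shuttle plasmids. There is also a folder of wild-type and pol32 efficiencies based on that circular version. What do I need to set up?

I should normalize all three strains to pRS416 and collect a new wild-type series with it.

The circular version of the vector looks like the better-matched control, and it works in wild type and pol32. In pif1-m2, though, it can give no transformants, even though it needs no repair. A zero would leave my efficiency undefined. A count that was only depressed would be harder to notice, because it would inflate the ratio and might conceal a defect. The seed is the likely culprit, given that Pif1 acts at telomeres, although some other feature of the plasmid could be responsible. The cells themselves are transformable: they give colonies with pRS416, which is centromeric, lacks the seed and shares the vector's URA3 marker.

My steps will be these.

1. I will prepare linearized vector and uncut pRS416, and measure both concentrations.
2. I will make competent cells of each strain and split every batch.
3. One aliquot will get 100 ng of vector, and the other will get 100 ng of pRS416 in parallel.
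4. I will select on medium lacking uracil and correct the counts for dilution and the fraction plated.
5. For each batch, I will calculate BIR efficiency as vector transformants divided by pRS416 transformants.
6. I will compare each mutant with the wild type measured this way.

The tempting shortcut is to change the control only for pif1-m2 and take everything else from the folder. But wild type itself gives a different efficiency with the two circles, probably because pRS416 transforms more efficiently. A larger denominator lowers any ratio, so I could manufacture a defect or overstate a real one simply by mixing controls.

The folder remains good for its own comparison of wild type against pol32. For this job, I am booking fresh pRS416 transformations for all three strains.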